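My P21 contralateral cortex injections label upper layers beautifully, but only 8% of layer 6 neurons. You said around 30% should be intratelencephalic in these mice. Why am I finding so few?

Most likely nothing is wrong. Many layer 6 intratelencephalic cells send an axon into the corpus callosum early, then lose it and project only within their own hemisphere. The 30% figure applies to filling the tract before that pruning. By P21, expect nearer 10%, so 8% is plausible.

Shallow injections could also miss layer 6 callosal axons, which favor deep layers. Check that your deposit reaches layer 6, and count in the densest homotopic zone. If it's shallow, add 50 to 100 nl deeper, staying above the white matter.

For a quick estimate of the whole class, stain spare sections for NeuN and FOXP2 and count FOXP2-negative neurons, subtracting interneurons. To confirm by projection, assuming you're counting in S1, saturate the callosum itself with 0.5% cholera toxin B at P5 and count the opposite side at P10. Even this may miss some cells. If you must stay at P21, put a second tracer color into ipsilateral motor cortex or S2.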